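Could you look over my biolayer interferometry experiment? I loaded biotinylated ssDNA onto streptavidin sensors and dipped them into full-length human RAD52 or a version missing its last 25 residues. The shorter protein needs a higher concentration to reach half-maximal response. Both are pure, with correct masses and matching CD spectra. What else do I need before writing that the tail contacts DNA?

Most people would repeat the titrations, but that preserves a possible confound. RAD52 can form open and closed rings that your quality checks cannot distinguish. Closed rings can bind ssDNA roughly tenfold more weakly, and tail deletions can enrich them. Labs disagree on whether both forms occur, so test each stock. Run Resource S at pH 7.0 with a 0.2–0.6 M NaCl gradient, expecting open rings first, and identify the peaks by electron microscopy. Then repeat the interferometry open against open, at equal ring concentrations. If the gap closes, the tail probably governs ring opening.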